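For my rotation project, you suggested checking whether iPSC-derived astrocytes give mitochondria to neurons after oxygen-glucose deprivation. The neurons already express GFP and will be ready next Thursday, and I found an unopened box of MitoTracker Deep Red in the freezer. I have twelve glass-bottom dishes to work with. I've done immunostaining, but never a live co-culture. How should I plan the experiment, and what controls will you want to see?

Label the astrocytes a day ahead, add them to the neurons straight after oxygen-glucose deprivation (OGD), and image live about 24 hours later. Deep Red pairs well with GFP, but it can leak between cells, so treat this as a pilot.

I'd use two dishes for rehearsal and ten for the experiment: three OGD co-cultures, three sham co-cultures, one OGD and one sham dish receiving conditioned medium from labeled astrocytes, and one of each with unlabeled astrocytes. Conditioned medium is the control I'll most want to see, because it estimates leakage, although it can also carry released mitochondria. The unlabeled pair shows injury-related autofluorescence.

By Monday, dissolve the dye to 1 mM in dry DMSO and practice staining and imaging astrocytes. If you have spare neurons, test the OGD duration, aiming for some neurite beading with most cells surviving.

On Wednesday, stain attached astrocytes at 50 to 100 nM for 30 minutes, wash five times and rest them in dye-free medium for about 24 hours. Freshly rinsed cells keep releasing dye, which can stain the neurons' own mitochondria. Your conditioned-medium dishes will check whether a day is enough for these astrocytes. For those, stain a batch on Tuesday, rest and wash it identically, then let it condition fresh medium from Wednesday to Thursday and filter that medium.

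On Thursday, rinse and detach the donor astrocytes and wash the pellet twice. Rinse neurons gently into deoxygenated, glucose-free medium and hold at 1% oxygen or less, starting with 60 minutes if untested. Give shams the same washes with glucose and normal oxygen. Restore normal medium and add about one astrocyte per two neurons. Pipette against the wall, since neurons peel easily.

Book a confocal with 37°C and CO2 control for Friday, keep laser power low, and take z-stacks of ten fields per dish with identical settings. Choose fields using GFP alone, then score blind for the percentage of neurons containing far-red puncta, checking orthogonal views for overlying astrocyte processes. Faint labeling of the whole mitochondrial network suggests leakage. Count surviving neurons too, and summarize by dish.

If live imaging falls through, fix in 4% PFA and image promptly. If OGD increases the signal above controls, repeat with independent differentiations and astrocytes expressing mito-mCherry before calling it transfer.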